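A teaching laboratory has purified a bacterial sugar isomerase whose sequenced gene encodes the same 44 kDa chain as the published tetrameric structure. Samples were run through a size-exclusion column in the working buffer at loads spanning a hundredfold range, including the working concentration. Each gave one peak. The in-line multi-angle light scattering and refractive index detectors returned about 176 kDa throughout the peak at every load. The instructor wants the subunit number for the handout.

A particle of n identical chains, each of mass m, has mass M = nm. The division n = M/m is therefore as reliable as the measurement of M.

Trouble arises when M is inferred from elution volume. Pores sort particles by hydrodynamic size, so shape and dissociation enter the estimate, and a hexamer can imitate a tetramer. A matching structure offers little protection, particularly if it comes from a strain differing by a cysteine.

Here, M comes from light scattering. In dilute solution, the excess scattering extrapolated to zero angle is R = KcM, where K is an optical constant and the refractive index detector supplies the concentration c. Thus M = R/(Kc), with no reference to shape or elution position. Unresolved species would be averaged, but an exchanging or partly separated mixture should drift in mass across the peak or between loads. This mass stays constant, and the sequence is the crystallised one.

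The ordinary division applies, giving 176/44 = 4. The handout can state that the enzyme is a tetramer in this buffer over the range tested.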